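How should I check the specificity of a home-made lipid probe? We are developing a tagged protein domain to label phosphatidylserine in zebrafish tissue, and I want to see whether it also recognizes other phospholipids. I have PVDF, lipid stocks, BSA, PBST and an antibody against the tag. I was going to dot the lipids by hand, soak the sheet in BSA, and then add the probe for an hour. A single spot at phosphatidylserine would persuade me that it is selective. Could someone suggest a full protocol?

Your BSA soak could make the probe look more selective than it is. When hand-spotted PVDF is blocked before the protein goes on, some interactions still show, while others become faint, erratic or invisible. A lone spot could therefore conceal the very cross-reactions you want to find.

Give the membrane blocker and probe at the same moment, in one slightly longer incubation. You get clearer, more repeatable spots, and negative controls stay blank. Some of the benefit may come from the longer contact with protein, but experience at the bench suggests that time alone adds little.

1. Make a tenfold series of every lipid, from 10 down to 0.01 mg/mL, in a volatile solvent such as 65:35:8 chloroform:methanol:water.
2. Dot 0.5–1 µL portions onto PVDF, including solvent alone and nonbinding lipids. Prepare further sheets for a known binding pair and an unrelated protein carrying your tag.
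3. Allow 30–60 minutes for drying.
4. Meanwhile, dissolve BSA to 3% in PBS with 0.1% Tween 20 (PBST), and add the probe to 1–5 µg/mL. Make this fresh, because stale buffer can ruin the assay.
5. **Transfer the sheet, still dry, into the BSA and probe mixture. Rock it at room temperature for 1.5 hours.**
6. Rinse in four changes of PBST, for 10 minutes each.
7. Add the anti-tag antibody in blocking buffer for an hour at room temperature, then repeat the four washes. Follow with HRP-conjugated secondary under the same conditions, and wash four times again.
8. Develop by chemiluminescence, keeping the exposure below saturation.

To bring up a borderline spot, use more concentrated lipid. Adding more probe tends to risk background, and larger dots seem to help little.

Overlays can give false positives however you block them. Run the combined version, then test phosphatidylserine and any additional hits by liposome sedimentation before you take the probe to tissue.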